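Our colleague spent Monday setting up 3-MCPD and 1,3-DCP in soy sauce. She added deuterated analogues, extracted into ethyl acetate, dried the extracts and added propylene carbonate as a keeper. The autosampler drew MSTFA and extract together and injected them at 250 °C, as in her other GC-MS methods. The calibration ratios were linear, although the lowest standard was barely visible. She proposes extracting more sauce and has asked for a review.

She should cool the inlet before changing the extraction. MSTFA boils near 130 °C, so at 250 °C it probably leaves the liner before the reaction finishes. Her linear ratios cannot reveal this, because the analogues suffer the same loss.

I would start at 100 °C with 60 seconds splitless and a deactivated retention gap, then scan on both sides with about four injections per setting. Going too cold impairs reaction and transfer. For a reference, she should heat equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum. Dividing each raw area by the reference area, at equal injected amounts, gives the apparent yield. The weaker analyte's yield and precision decide the setting.

Even then, she should expect less than half of the full response, so the analogues must stay. Programming from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, may give half or more. Laboratories disagree about the benefit, so her own scan and spikes at the reporting limit must confirm it.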